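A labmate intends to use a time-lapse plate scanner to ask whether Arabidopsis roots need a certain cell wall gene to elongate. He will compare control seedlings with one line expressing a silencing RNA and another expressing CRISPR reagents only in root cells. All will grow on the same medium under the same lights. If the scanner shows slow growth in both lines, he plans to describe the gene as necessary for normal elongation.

A quick write-up could mistake reagent effects for a need for the gene. In Drosophila, strong silencing and body-tissue cutting of pkm both trap adults in food, though inheriting disabled pkm does not. That finding comes from flies, so roots need their own check.

He should scan two independent, sequence-confirmed nulls, plants inheriting no functional copy, on the same plates. If they grow normally, he should introduce each construct into them and compare with construct-free siblings. Slowing that persists is an artifact. He should write "necessary" only if the nulls themselves grow slowly.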